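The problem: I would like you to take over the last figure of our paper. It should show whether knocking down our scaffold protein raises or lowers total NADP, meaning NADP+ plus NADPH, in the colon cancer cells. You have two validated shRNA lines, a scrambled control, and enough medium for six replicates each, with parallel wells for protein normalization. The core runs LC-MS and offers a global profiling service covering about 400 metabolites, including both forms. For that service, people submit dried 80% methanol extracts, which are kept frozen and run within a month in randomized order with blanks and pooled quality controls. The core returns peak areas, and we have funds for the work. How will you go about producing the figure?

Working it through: The profiling service is tempting because it lists both forms, but I need their sum, and I have to ask whether that sum would mean the same thing in knockdown and control cells.

Knockdown could change cell size or number, which the parallel protein wells reasonably handle. Two hairpins make an off-target explanation less likely. Instrument drift is covered by randomization and pooled controls. None of those worries changes my plan.

But the knockdown could also shift the balance between NADPH and NADP+ without changing the total. Would the service be indifferent to that? The two molecules give different peak areas per mole, so adding their areas weights them unequally. I also know that NADPH is labile, and drying and storing a methanol extract risks both oxidation and degradation. Oxidation alone would preserve the molar total, but degradation would not. A line holding more of its pool as NADPH could then appear to have less total NADP. Both hairpins could reproduce that error, and pooled controls could look excellent because the loss happened before injection.

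Could I just report the two fold changes? If they move in opposite directions, I cannot get the direction of the total without their absolute amounts. Calibration would fix the unequal responses, but would not restore material already lost. I do not know that the redox balance shifts, but the figure should not depend on its staying put.

An enzymatic cycling assay suits the question better, because it repeatedly interconverts the two forms and counts them equally. I am fairly confident in that choice, provided extraction preserves both.

I will therefore buy a total NADP cycling assay, lyse six independent cultures per line in its cold total-pool buffer, and measure immediately against a standard curve, omitting any step that selectively destroys one form. Beforehand, I will spike NADP+ and NADPH separately into control and knockdown samples at lysis to confirm comparable, near-complete recovery. The figure will show picomoles of total NADP per milligram of protein, with each hairpin plotted separately against scrambled.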